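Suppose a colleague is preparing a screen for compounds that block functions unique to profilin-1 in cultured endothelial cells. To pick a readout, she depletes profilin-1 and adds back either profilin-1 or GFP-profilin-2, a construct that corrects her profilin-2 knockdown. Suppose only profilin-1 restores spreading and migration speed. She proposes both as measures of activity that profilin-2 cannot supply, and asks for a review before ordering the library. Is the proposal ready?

It needs one more experiment, because the choice of readouts rests on a negative result from a fusion. Correcting the profilin-2 knockdown shows that the construct is sufficient for that task at that level. It does not show that it can do everything native profilin-2 can.

A small actin-binding protein carrying a larger fluorescent tag can pass that check and still fail to replace a paralog that its untagged form replaces. This is known for ADF and cofilin-1 in cultured rat tumor cells, where the reason might be interference by the tag or simply a difference in protein amount. For these profilins it is a possibility to test, as follows.

1. Clone knockdown-resistant profilin-2 with no tag into the same vector. This is the addition that matters most.
2. Run it beside GFP-profilin-2 in profilin-1-depleted cells, with control cells, unrescued cells and profilin-1 add-back in the same experiment.
3. Confirm that the new construct corrects profilin-2 depletion.
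4. Compare the two forms on one immunoblot, using an antibody specific for profilin-2.
5. Score spreading and speed separately, since substitution can hold for one and fail for the other. Any claim about profilin-1 replacing profilin-2 needs its own test.

Wherever only the untagged protein rescues, she should withdraw the claim of uniqueness and use that construct from then on. The result would show substitution at the expressed dose, leaving native levels an open question. If its band is stronger than the fusion's, she would need matched doses before holding GFP responsible.

Removing the tag may change nothing. If untagged profilin-2 is adequately expressed, rescues its own loss and still fails where profilin-1 succeeds, that readout supports her proposal. She should hold the library order until at least one readout meets that standard.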